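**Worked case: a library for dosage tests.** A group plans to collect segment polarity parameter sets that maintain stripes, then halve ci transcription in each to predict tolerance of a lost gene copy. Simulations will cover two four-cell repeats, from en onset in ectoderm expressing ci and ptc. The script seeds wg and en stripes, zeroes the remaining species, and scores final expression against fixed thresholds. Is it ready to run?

The script makes the model manufacture, after the clock starts, material that the organism has on hand beforehand. During that delay, opposing influences are out of proportion, and a network with alternative stable states may never recover.

Here the delayed material includes CN, without which WG can establish en in inappropriate cells. The library could shrink to roughly a sixth of its size with the background present. The dosage test is also suspect, because halving ci transcription may prolong the wait for CN. Apparent dosage sensitivity could then reflect the start-up alone, a possibility that needs checking by comparing starts.

The script needs one change before use: regulators expressed earlier than en should begin at their own steady state. For every parameter set, isolate ci, CI, CN, ptc and PTC in one cell, hold EN and HH at zero, and find the root of the five rate equations from several guesses. Assign the result to all cells outside the en stripe, retaining zeros within it. Each half-dose version is a new parameter set and needs its own solution. Run both dosages from both starts, and report the success fractions for each.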